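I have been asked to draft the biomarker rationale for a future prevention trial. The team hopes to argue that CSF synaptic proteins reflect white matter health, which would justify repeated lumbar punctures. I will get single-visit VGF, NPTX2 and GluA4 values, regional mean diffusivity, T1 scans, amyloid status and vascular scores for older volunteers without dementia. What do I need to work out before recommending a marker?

I should fit every protein–diffusivity model with and without ventricular volume, and put both results in the rationale. In this population, the associations generally weaken and lose significance once ventricles are included. Amyloid status, vascular scores and an anisotropy mask would give me no warning.

From the T1 scans I will take total ventricular volume, regress it on intracranial volume and standardize the residual to get V. Each pair of fits must use identical participants. I will tabulate coefficients and confidence intervals, adding 1 − (slope with V / slope without V) wherever the original association is clear.

GluA4 deserves attention, since its medial temporal and cerebellar peduncle associations are known to persist. Even so, persistence would not exclude contamination by fluid outside the ventricles, or show that it tracks change during a trial.

If a slope shrinks and its interval covers zero, I will write that it cannot be separated from ventricular enlargement. I cannot call it spurious, because adjustment might be removing real neurodegeneration. I will give priority to markers whose adjusted intervals exclude zero and show both estimates for every candidate.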